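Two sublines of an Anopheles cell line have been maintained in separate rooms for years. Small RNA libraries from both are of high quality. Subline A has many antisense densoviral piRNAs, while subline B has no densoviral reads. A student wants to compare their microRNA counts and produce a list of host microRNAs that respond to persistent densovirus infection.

A quick analysis would label B uninfected and attribute the differences to virus, although both sublines might be infected.

The reason lies in where the reads originate. Viral small RNAs require both a source of viral RNA and a host pathway that processes it. B could lack either one, since persistent densovirus can leave no small RNA trace, though how commonly is unknown. A's piRNAs could come from an integrated fragment. Neither profile fixes the group label, so the labels need an independent measurement.

Before comparing microRNAs, test both sublines by RT-PCR on random-primed total RNA, with a host control and two viral amplicons outside A's piRNA-producing region. Include positive and water controls. Use untreated, DNase-treated and RNase-treated portions to identify the template: transcripts survive DNase and need reverse transcriptase, while DNA survives RNase.

If both sublines are positive, there is no uninfected control and these data cannot supply the list. If only A is positive, proceed, acknowledging that years of separate culture can also change microRNAs.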